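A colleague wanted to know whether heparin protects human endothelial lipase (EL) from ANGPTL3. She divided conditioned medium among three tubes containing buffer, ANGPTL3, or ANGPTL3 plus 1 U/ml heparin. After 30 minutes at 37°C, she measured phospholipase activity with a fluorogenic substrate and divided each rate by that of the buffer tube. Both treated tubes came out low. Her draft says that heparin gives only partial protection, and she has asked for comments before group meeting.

The conclusion needs a fourth tube, containing EL and heparin without ANGPTL3, warmed for the same time. At this dose and temperature, heparin can block ANGPTL3 while shortening soluble EL's half-life from roughly 25 minutes to 15. After half an hour, fully protected enzyme could therefore look about 40% inhibited beside the buffer tube. Dividing by starting activity would leave that gap intact.

She should repeat the work as follows.

1. Calculate any heparin carried over from harvesting and equalize it across tubes. Check its effect on stability against a harvest made without heparin.
2. Prepare buffer, ANGPTL3, heparin, and heparin plus ANGPTL3 conditions on ice. Add heparin before ANGPTL3, because it cannot undo existing inhibition.
3. Move the tubes to 37°C and withdraw aliquots onto ice at 0, 5, 10, 20, 30 and 60 minutes. Read them at room temperature, taking the blank-subtracted linear slope as activity.
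4. Fit ln(activity) against time, omitting values near background. Calculate half-life as −ln(2)/slope and compare within each preparation. If the plot bends, interpolate the time to half activity.
5. At each time, calculate inhibition in heparin as 1 − (activity with both additions / activity with heparin alone). Use the buffer tube as the denominator only for ANGPTL3 without added heparin.
6. Add heparin to an incubated buffer aliquot just before reading. An immediate drop suggests assay interference, whereas a gap that requires incubation indicates faster inactivation.

If protection is complete, the two heparin curves will overlap, and both will fall faster than the buffer curve. She can claim partial protection only if ANGPTL3 still causes some loss relative to heparin alone. The evidence for the faster decay is limited and its mechanism is unknown, so her own half-lives should guide the interpretation.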